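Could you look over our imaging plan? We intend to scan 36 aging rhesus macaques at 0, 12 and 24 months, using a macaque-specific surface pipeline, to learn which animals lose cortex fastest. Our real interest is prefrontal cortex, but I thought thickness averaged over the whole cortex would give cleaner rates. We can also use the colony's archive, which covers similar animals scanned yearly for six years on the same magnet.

Don't give up prefrontal cortex yet. In healthy older humans processed with longitudinal FreeSurfer, change in mean thickness is about as reliable as change in a typical region, and two-year slopes are mostly noise. Macaques need their own figures, which your archive can supply.

1. Process it with your intended pipeline, keeping animals with at least four scans over more than four years.
2. Express each region and the whole-cortex mean as a percentage of the animal's own average, and fit a line against years.
3. Estimate error variance, E, by dividing the pooled squared residuals by the number of scans minus two per animal.
4. Calculate each animal's T, the sum of squared deviations of its scan times from their mean. True slope variance, S, is the age- and sex-adjusted slope variance minus average E/T.
5. Bootstrap animals, ranking the measures on S/E. Credit the mean with an advantage only if it stays near the top.

Finally, calculate prefrontal reliability as S/(S + E/T), using your planned T of 2. If it meets your target, say 0.7, keep the schedule. Otherwise, lengthen follow-up until it does.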